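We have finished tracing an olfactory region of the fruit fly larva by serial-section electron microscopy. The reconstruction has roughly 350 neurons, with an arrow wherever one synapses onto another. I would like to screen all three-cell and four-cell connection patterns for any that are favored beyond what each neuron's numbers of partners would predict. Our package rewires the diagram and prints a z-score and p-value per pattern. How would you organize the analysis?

Spend most of your effort establishing that the answer survives a restart. Rewiring generally modifies the preceding diagram, so thousands of samples may contain little independent information. This tends to shrink the apparent spread and inflate significance.

1. Fix the statistic in advance. Your package may test concentration, meaning occurrences divided by all connected subgraphs of equal size. That total also changes under rewiring, so a pattern can gain in share while falling in number. Calculate both where possible and label them clearly.

2. Start a minimum of four chains from different seeds, retaining each diagram's counts. Compare their histograms, means, standard deviations and conclusions.

3. Estimate each chain's effective sample size as N/(1 + 2Σρ), with N samples and autocorrelations ρ summed over lags. A trapped chain can pass this check, so still compare chains.

4. If they conflict, lengthen the switching before and between samples. Alternatively, pair edge stubs randomly and reject every invalid diagram outright, which gives independent samples but is usually too slow. Mark persistent conflicts as unresolved.

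5. Replace p-values derived from z-scores with (b + 1)/(N + 1), where b samples reach or exceed your observation. Counts can be skewed or have several peaks, and without distributional assumptions z = 5 guarantees only p ≤ 1/26. You cannot resolve probabilities below roughly the reciprocal of the effective sample size.

6. Apply Bonferroni correction by dividing your threshold by the number of patterns screened. Correlate the patterns' counts across samples too, since several hits may be one finding.

7. Report the statistic, sampler settings, fold enrichment, empirical p-values and range across chains. Anything supported by one run remains a candidate.

Evidence for these failures is limited, and their frequency is unknown. Comparing chains can expose trouble in your reconstruction, although agreement cannot certify uniform sampling.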